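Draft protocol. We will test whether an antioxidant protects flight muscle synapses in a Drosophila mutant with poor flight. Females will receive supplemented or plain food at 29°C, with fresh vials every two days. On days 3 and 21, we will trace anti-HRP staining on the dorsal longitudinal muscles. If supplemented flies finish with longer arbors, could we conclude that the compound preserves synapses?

Comments. Your claim concerns working parts, but your evidence would concern overall form. Form can survive the failure of a more exacting requirement. A designed protein can be well folded and heat-resistant yet fail to bind its target, possibly because its helices are slightly misarranged.

The arbor is your well-folded protein. HRP shows its membrane without showing whether synapses remain, so you could credit a useless compound with protection.

Longer arbors would not establish rescue. In aging mutants that fly poorly, length often rises or stays level as synapses deteriorate, and its direction varies among backgrounds and perturbations. The share of boutons retaining Synapsin and dPak follows the decline much more reliably. Please revise as follows.

1. Add the background strain on both foods, and co-stain every group for HRP, Synapsin and dPak.
2. Image the same region of fiber D to a depth of 30 µm.
3. Find boutons using HRP only, then calculate the percentage carrying each marker at thresholds fixed from young controls.
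4. Claim preservation only if treatment lessens the fall in these percentages, and test flight at both ages before claiming functional rescue.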